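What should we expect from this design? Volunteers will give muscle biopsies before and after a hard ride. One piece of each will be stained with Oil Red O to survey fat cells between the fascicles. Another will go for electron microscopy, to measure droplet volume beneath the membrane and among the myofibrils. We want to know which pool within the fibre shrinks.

Best answer: Comparing compartments is risky whenever the detector favours one, because its preference can masquerade as a local change. Oil Red O can do this in muscle, showing only peripheral depletion when the centre has lost lipid too, probably owing to its background and its staining of membranes.

That requires the compartment measurements to come from the dye, however, and yours come from electron micrographs of a separate piece. The stained sections contribute nothing to them.

After hard exercise, a fall among the myofibrils is plausible, with little change beneath the membrane, though the evidence is too sparse to promise it. Proceed as planned: sample fields systematically, estimate droplet volume fraction in each compartment, and interpret the changes in the ordinary way.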